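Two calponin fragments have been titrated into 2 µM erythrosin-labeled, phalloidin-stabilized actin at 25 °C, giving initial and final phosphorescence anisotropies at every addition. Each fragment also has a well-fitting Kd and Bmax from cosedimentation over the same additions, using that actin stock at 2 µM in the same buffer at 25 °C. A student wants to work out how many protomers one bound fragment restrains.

Begin with how the pellets arise. With total actin A, total fragment L and v fragments bound per protomer, the free fragment concentration is L − vA. Hence v = Bmax(L − vA)/(Kd + L − vA), whose physical solution is

v = [S − √(S² − 4·Bmax·A·L)]/(2A), with S = Kd + L + Bmax·A.

Because Kd and Bmax are apparent constants, this expression can fail, for one fragment and not another, when A differs from the concentration at which they were fitted. Here both assays used 2 µM actin under identical conditions, so calculate v directly from the existing fits.

Treating the probe's motion as wobble within a cone gives r∞/r0 = [cos θ(1 + cos θ)/2]². Inverting yields

θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

If randomly placed fragments each restrain n protomers, a protomer escapes with probability (1 − v)^n. Weighting the bare amplitude θ0 and restrained amplitude θsat accordingly gives

θ(v) = θsat − (θsat − θ0)(1 − v)^n.

Fit this for each fragment to estimate n. Since n = 1 gives a line, infer cooperativity only from a clearly better curved fit.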